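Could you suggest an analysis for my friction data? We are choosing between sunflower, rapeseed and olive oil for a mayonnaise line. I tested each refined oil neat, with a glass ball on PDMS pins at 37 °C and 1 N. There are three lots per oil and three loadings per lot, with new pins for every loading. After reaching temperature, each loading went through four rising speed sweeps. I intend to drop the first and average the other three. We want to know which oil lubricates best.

Your plan suits these samples, so go ahead with it.

It would cause trouble with finished mayonnaise. Shear and warmth progressively alter a thickened emulsion, so consecutive sweeps measure different states, and dropping the first can hide much of the difference between recipes. But you loaded neat liquid oils. They have no droplets to coalesce and no starch or gum structure to break down. An early change in friction can reasonably be put down to the new pins settling in.

1. Confirm from your records that all loadings had the same speed range, rest periods and time on the pins.

2. Overlay the four sweeps from each loading as a routine check. Set sweep 1 aside as conditioning for every oil, and confirm that sweeps 2 to 4 agree within the scatter between loadings. If they keep drifting, inspect the pins and the temperature record before pooling.

3. At each speed, calculate one value per loading: μ = (μ₂ + μ₃ + μ₄)/3.

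4. Average the three loadings within each lot. Then calculate the mean and standard deviation of the three lot means. Your sample size for a statement about an oil is three, because extra sweeps do not supply extra lots.

5. Plot all three oils against log speed with those standard deviations. Include the slow end, where surface contact dominates, as well as the fast end, where viscosity matters more.

6. Compare the oils at matching speeds, judging any gap against the variation between lots. If the order changes with speed, report the range in which each does best.

State in your methods that the first sweep served to condition the pins. When you move on to mayonnaises made from these oils, retain that sweep and average each sweep number separately across fresh loadings.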